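A structural biologist would naturally assume that blocking a protein's final shape preserves its initial one. With the herpes simplex protein gB, however, helix-breaking prolines trap an open intermediate. The initial and final shapes both contain a straight central helix, so the substitution probably penalizes both.

A cell biologist might similarly trust a "transfer-deficient" version of ATG2A, which tethers membranes and moves lipids between them. Such mutants can tether badly too, so their failure doesn't prove that transfer matters. Both alterations reach a property that was supposed to survive.

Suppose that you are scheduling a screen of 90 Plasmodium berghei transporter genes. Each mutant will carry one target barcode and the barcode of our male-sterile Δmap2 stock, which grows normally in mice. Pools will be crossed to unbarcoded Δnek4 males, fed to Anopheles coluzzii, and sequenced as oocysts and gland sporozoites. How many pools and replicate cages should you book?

Any replicate estimate assumes that the stock's deletion removes only its advertised function, yet shared machinery makes second effects common. Here male sterility corresponds to the blocked shape or lost transfer, and development in the mosquito is what must survive.

With Δmap2, expect a tight 50% background share in blood, but a lower, widely scattered one in oocysts and sporozoites. The evidence is slim, and defective sporozoite development is only suspected. Targets will look inflated by differing amounts, and extra cages cannot remove the bias. Settle the donor before booking.

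1. Use Δhap2, and take one pilot cross through to salivary glands.
2. Collect blood from day 5 after transfection, then midguts about 12 days and glands 21 days after feeding.
3. In every sample, divide background reads by background plus target reads. Change donors if mosquito values fall below 50% or scatter well beyond the blood values.
4. Once the donor passes, book three pools of 30 mutants, each with four cages of about 50 mosquitoes, and keep checking the share at every stage.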